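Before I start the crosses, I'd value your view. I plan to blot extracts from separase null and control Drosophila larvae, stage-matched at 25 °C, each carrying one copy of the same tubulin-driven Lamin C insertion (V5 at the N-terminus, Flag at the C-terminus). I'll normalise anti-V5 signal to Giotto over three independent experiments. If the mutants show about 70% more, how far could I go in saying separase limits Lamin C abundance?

I'll start with the tags, since they are what I would actually be measuring. A C-terminal Flag would be troublesome on a lamin with a CaaX motif, because it would block farnesylation, but Drosophila Lamin C has no such motif. Either tag could alter turnover somewhat, yet both genotypes carry the same protein from the same insertion. V5 reports only species that retain the N-terminus, so I would quantify the full-length band and confirm it with Flag. I don't see the tags creating a 70% difference by themselves.

Then I think about the extraction buffer. Mild detergent leaves much of the lamina in the pellet, so a change in solubility could look like a change in amount. That could be large with a cleared, mild lysate, but homogenising directly in hot SDS sample buffer, as is usual for this kind of blot, largely removes the concern.

Giotto also has to represent comparable material. Separase null larvae have poorly developed discs and brains, so matching stage does not perfectly match tissue composition. To produce the whole effect, though, Giotto would have to fall by about 40% relative to the transgene-expressing material. Most larval mass is endoreplicating tissue that does not depend on mitosis, and both proteins should be broadly expressed, so that seems unlikely in whole larvae. A total-protein stain on the same membrane would check it.

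I would go ahead with the crosses. A reproducible 1.7-fold increase would let me say that separase loss raises steady-state tagged Lamin C, and thus that separase limits its abundance in the genetic sense. The tubulin promoter argues against regulation through the native Lamin C promoter. I would stop short of claiming direct cleavage or faster degradation, since altered synthesis or an indirect consequence of failed mitoses could give the same blot.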